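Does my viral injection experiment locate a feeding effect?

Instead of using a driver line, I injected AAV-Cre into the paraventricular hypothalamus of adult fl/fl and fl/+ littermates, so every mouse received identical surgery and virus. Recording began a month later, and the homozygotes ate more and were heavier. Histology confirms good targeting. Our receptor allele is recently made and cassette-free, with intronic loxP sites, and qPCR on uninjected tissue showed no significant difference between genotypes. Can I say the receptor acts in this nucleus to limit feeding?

You could be attributing a lifelong, whole-body deficiency to a small adult injection. Matching the virus controls for surgery and Cre exposure, but only one group lacks a wild-type allele. LoxP insertions alone can come close to inactivating a gene, even when the cassette is absent and a short qPCR product looks normal. Accurate targeting cannot exclude that.

Randomize fl/fl littermates to AAV-Cre or a matched virus without Cre, and do the same for fl/+ mice. Record intake and weight before surgery and at the same times afterward. Stain the nucleus for receptor protein with a specific antibody, including wild-type tissue as a reference. The homozygotes that never receive Cre decide the interpretation.

If their protein and feeding are normal, overeating after deletion supports a requirement in the transduced cells, which you should map with a reporter. If they already overeat somewhat, report a hypomorphic baseline and count only the further increase as local. If they overeat just as much, you need a sound allele or local rescue to implicate this nucleus.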